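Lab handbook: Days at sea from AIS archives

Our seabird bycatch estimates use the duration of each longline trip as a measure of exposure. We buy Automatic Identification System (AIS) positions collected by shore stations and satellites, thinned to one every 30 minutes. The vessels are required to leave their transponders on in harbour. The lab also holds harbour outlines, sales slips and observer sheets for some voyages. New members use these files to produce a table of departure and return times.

Do not simply cut tracks at harbour outlines. That needs a position inside the outline, and transponders go unheard despite the rules. One silent stay joins two voyages and can more than double the apparent duration. Flagging the gap does not recover either voyage.

1. Tabulate gaps by length and location, and remove positions implying impossible speeds. Outlines suffice for splitting only if gaps near harbours are negligible.

2. Give every landing place, including floating processors, a zone, and mark crossings provisionally. Start at 10 nautical miles to catch vessels lost on approach. Shrink it wherever boats fish or pass by.

3. Search for unrecorded stays, which matter most. Calculate spare time = gap − (d1 + d2)/v, where d1 and d2 are distances to harbour before and after the gap and v is transit speed. Split when a vessel vanishes inbound and returns outbound with time for a stop. Near exposed harbours, also use speed to exclude passing vessels. Tune each harbour against known trips, because thresholds are local and AIS reception varies.

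4. Match sales slips by vessel, dates and fishing area, since they independently identify the harbour. If reaching it requires an impossible speed, use the harbour nearest the last position.

5. Extend trips to the dock. Add distance divided by speed for small zones. For large zones, add the mean dock-to-boundary time from gap-free tracks, by harbour and direction. Otherwise a 10-mile zone loses roughly an hour and a half at each end. Avoid gap midpoints, which can count berth time as sea time.

6. Drop trips of about four records or fewer, which usually reflect repeated boundary crossings.

7. Compare with observer sheets, allowing two reporting intervals. Plot disagreements, because observers also make mistakes. Inspect long trips for merges, especially those with gaps over four hours.

At this spacing, durations under about 200 minutes are unreliable, and gaps also shorten measured distances.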